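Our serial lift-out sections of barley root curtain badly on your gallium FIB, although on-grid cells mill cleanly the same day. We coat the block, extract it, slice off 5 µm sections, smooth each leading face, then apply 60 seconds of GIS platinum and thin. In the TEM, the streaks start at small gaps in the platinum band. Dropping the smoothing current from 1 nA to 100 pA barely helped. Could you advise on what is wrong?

The gaps are letting the beam through, and I suspect they originate in the smoothing step. Slicing exposes fresh surfaces that the block's coat doesn't protect. If the smoothing beam enters through bare tissue, it can groove the leading face even at low current, and the platinum then grows unevenly over the grooves. Your clean on-grid cells argue against an instrument fault.

Try adding about 20 seconds of GIS after attaching the sections, with the grid square to the needle. This covers their tops, which the smoothing beam hits first. With the grid square to the ion beam, smooth through that coat at your original 1 nA, lengthening the deposition if the cap doesn't survive. Then return to the milling angle and apply your usual 60 seconds to the new face.

To check, image one face by SEM before and after the final coat. Grooves beforehand implicate smoothing, so inspect the cap before lowering the current. A smooth face that coats patchily suggests shadowing, so turn it towards the GIS needle and try three 20 second coats at slightly different tilts. Scattered particles suggest frost or redeposition, so clean the face immediately before coating. Pits between cells are probably air spaces, which you can avoid now and reduce next time by gentle vacuum infiltration with freezing medium.

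The extra coat doesn't help in every lab, so compare two sections prepared each way from the same block, looking for an unbroken platinum band and fewer streaks in the TEM. For those already curtaining, recoat while they are still at least 1 µm thick and finish a narrower window behind unbroken platinum.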